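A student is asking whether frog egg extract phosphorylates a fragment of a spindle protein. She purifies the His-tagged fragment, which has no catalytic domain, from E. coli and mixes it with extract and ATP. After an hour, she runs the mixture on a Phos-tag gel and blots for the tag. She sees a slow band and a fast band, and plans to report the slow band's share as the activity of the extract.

Slow bands arise because Phos-tag holds back phosphorylated protein, wherever the phosphate was acquired.

**Could this shift predate the extract?**
Yes. E. coli can phosphorylate even noncatalytic fragments, although how often is unclear.

**How can she find out?**
She should run her stock with and without phosphatase treatment. A phosphatase-sensitive slow band, absent from ordinary gels, reveals earlier phosphorylation.

**What should she do if it is there?**
She should dephosphorylate the batch, repurify it to remove the phosphatase, and repeat the assay, reporting slow/(slow + fast) minus its time-zero value.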